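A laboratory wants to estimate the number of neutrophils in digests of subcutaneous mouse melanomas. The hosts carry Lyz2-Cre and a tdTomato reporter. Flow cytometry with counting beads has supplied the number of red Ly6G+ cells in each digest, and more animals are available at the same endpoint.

If N neutrophils are present and a fraction f fluoresces, the count is R = Nf. Hence N = R/f.

Borrowing f = 0.7 from healthy blood underestimates N whenever tumor labeling is lower. With EYFP in mammary tumors, f can be roughly 0.2 for neutrophils and 0.5 for macrophages, despite homozygous Cre and nearly complete alveolar macrophage labeling. Neutrophils would then be undercounted 3.5-fold.

Findings differ between laboratories, and melanoma with tdTomato needs its own value. Gate tumor neutrophils by surface markers, measure f against a Cre-negative tumor-bearing control, and divide.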